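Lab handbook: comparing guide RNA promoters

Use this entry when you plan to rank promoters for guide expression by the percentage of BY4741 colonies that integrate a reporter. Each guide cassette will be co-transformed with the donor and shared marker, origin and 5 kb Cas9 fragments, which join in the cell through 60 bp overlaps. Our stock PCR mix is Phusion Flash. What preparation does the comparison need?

The shared Cas9 fragment would be Phusion-made, so it would assemble poorly and leave colonies unedited regardless of promoter.

1. Re-amplify each purified, diluted fragment with approximately 20-base primers at its extreme ends, because tailed primers would conceal absent overlaps.
2. Require a product from assembled plasmid and none from water, so that the result is interpretable.
3. If a fragment fails, remake the plasmid fragments with PrimeSTAR GXL and retest. Integration rises roughly 1.5-fold despite lower fidelity, as omitted parts cost more edits than mutations.
4. Use the same passing batches throughout, so that promoters are compared fairly.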